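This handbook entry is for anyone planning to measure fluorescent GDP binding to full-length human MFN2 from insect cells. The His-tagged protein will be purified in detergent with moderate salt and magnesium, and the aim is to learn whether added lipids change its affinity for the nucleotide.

1. Quantify GDP and GTP in a denatured aliquot by HPLC. Ordinarily purified truncated MFN2 from E. coli is nucleotide-bound and predominantly dimeric, which confounds titrations. Yours may differ.
2. If nucleotide appears, try 1 M NaCl for lysis and Ni-NTA, followed by overnight dialysis in 800 mM NaCl. Retain detergent, and omit magnesium until gel filtration. This empties the truncated protein and could empty yours, provided that magnesium is helping to hold its nucleotide.
3. Remeasure, because occupied sites would bias the affinity. Use whichever preparation tests empty for the lipid series.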